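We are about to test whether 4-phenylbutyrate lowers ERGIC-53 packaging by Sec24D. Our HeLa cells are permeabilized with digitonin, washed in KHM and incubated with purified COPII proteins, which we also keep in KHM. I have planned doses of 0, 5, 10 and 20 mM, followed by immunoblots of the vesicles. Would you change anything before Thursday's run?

Yes, replace the acetate with chloride. KHM contains about 110 mM acetate, which can bind the same Sec24 B-site arginines as export signals and your weakly binding drug. It could reduce baseline packaging and make the drug look less effective.

Run the reaction in 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. You may permeabilize in KHM, but wash and resuspend in chloride. Exchange the coat proteins into chloride, and balance sodium across doses with NaCl. The size of the interference is uncertain, so compare both buffers at equal ionic strength, with and without drug.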